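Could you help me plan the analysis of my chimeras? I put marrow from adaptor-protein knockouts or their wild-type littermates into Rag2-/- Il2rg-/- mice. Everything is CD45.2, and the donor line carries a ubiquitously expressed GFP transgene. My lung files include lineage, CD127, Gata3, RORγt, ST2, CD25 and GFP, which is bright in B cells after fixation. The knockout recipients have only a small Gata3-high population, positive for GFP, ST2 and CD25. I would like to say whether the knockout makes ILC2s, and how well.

You can go ahead with a standard comparison. A small population is hard to attribute when nothing distinguishes graft from recipient, because Rag2-/- Il2rg-/- lungs sometimes contain immature Gata3-high cells of their own. Only some labs see them, so check untransplanted mice from your colony if you ever use unmarked donors. Your donors carry GFP and your hosts do not, which settles the origin of these cells despite the shared CD45.2.

1. Select live, single, GFP+ cells, using the B cells as your reference for a positive signal.

2. Gate Lineage- CD127+ Gata3-high RORγt- cells, and use ST2 and CD25 to document maturity. Apply identical boundaries to both genotypes.

3. Calculate ILC2s per lung and as a fraction of GFP+ cells, treating each mouse as one observation.

4. Compare knockout with littermate recipients, and show donor B or T cell reconstitution alongside so that readers can judge whether the grafts took equally.

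The cells you describe support saying that knockout marrow makes ILC2s with a mature phenotype. The comparison will tell you how efficiently, and you need neither another transplant nor genotyping of sorted cells.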